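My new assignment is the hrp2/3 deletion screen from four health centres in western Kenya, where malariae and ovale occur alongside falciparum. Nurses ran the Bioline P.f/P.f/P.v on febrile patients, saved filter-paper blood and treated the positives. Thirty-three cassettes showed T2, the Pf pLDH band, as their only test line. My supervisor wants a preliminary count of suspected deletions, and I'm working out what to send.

The standard move is to call all 33 falciparum with suspected deletions, but that trusts T2's specificity too far. Perhaps four in five malariae or ovale infections produce exactly this picture, so I could be counting the wrong parasites.

I'll send "33 malaria positive, species unresolved" and keep them out of even the preliminary falciparum total. PCR for all four species comes next, and only confirmed falciparum goes on to deletion testing. The evidence is thin and inconsistent across labs, so I need to tally our own T2 results for each species.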